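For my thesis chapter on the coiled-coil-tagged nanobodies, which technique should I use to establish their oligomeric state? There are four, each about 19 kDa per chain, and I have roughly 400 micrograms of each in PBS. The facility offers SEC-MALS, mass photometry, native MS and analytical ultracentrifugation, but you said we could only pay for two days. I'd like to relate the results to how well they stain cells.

I'd spend both days on sedimentation velocity AUC. Coiled coils can dissociate on dilution, and AUC resolves mixtures at known concentrations in your own PBS, so you learn both which species form and how readily they fall apart.

An eight-hole rotor usually takes seven samples, so two overnight runs cover all four proteins at three concentrations, plus an untagged nanobody if you have one. Try 0.4, 0.1 and 0.025 mg/mL, roughly 21, 5 and 1.3 µM in chains. At 400 µL per cell, that uses 210 µg of each. Run at about 45,000 rpm and 20 °C, reading at 280 nm, or 230 nm for the lowest concentration, and fit c(s) distributions in SEDFIT. Peaks that shift with concentration indicate exchange, so don't assign those a single mass. Spin the samples first and bring matched buffer.

If the facility can't fit that in or help with analysis, use one day for SEC-MALS, injecting about 100 µg of each, and one for mass photometry. SEC-MALS gives straightforward masses for stable oligomers, although it dilutes them during the run. Mass photometry works near staining concentrations, but your monomers are below its usual limit and dimers are borderline, so it mainly tells you whether trimers or larger species survive. I'd skip native MS, which needs buffer exchange and can distort the proportions.

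For staining, titrate all four and the monomeric control by flow cytometry from about 1 µM to 10 pM, matched by chain concentration, and include antigen-negative cells. Compare EC50 and retention after washing, because oligomers can look brighter simply by carrying more label. In the chapter, state the concentration beside each oligomer assignment, since a tetramer at 1 µM may not remain one at 10 nM.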